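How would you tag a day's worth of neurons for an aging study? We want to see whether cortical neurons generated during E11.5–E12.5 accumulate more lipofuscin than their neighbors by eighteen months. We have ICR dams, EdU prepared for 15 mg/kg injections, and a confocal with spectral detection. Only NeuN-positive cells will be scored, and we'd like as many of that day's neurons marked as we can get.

Best answer: People will ask whether the label dilutes over eighteen months, but the neurons you're scoring no longer divide. The harder issue is wanting maximal marking before birth in animals that you need long afterwards. Each added treatment catches more cells, but also burdens a mother who has yet to deliver and feed her young, and the litter can be lost before the gaps in labeling are closed.

For you, the tempting choice would be EdU every three or four hours. At this dose and stage, four-hour spacing leaves almost no pups, so there would be no colony to age. It is workable at E10.5–E11.5, with about 60% surviving, and the reason for the difference isn't known.

Put perinatal survival first and accept the coverage that it allows. With noon on the plug day as E0.5, inject 15 mg/kg at noon on E11.5, then at 18:00, midnight and 06:00. Expect viable pups and roughly five times the labeling that a lone injection gives. Survival hasn't been quantified, so watch pilot litters through nursing before sizing the colony, and use fewer, more widely spaced injections if many are stillborn or abandoned.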